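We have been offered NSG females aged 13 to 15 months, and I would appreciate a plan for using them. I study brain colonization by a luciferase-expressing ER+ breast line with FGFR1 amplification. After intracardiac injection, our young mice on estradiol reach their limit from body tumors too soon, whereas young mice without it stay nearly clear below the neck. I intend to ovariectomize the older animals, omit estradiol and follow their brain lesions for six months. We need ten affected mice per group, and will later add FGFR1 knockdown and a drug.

Build this experiment around substantial body disease. Your line's need for estradiol was measured in young hosts, and aged mice can support both extracranial and brain metastases without it. Removing their ovaries is unlikely to give you a brain-only model.

1. Pilot the line in a few of the older mice. Assume that most or all will develop extracranial tumors, and find out whether brain lesions become measurable before those tumors force euthanasia. The evidence comes mainly from one line in small groups, so your own timing and rates should govern the design.

2. Agree on systemic humane endpoints with your veterinarian, covering weight, body condition, breathing and mobility as well as neurological signs. Reserve several months, since brain disease will probably advance more slowly than in your supplemented mice, but do not count on reaching six.

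3. Separate age from hormone status. Include aged intact and aged ovariectomized groups, alongside young ovariectomized groups with and without estradiol.

4. Expect to lose about a third of the old animals to age, and possibly half. Divide your target by survival times incidence among survivors. With starting assumptions of 0.65 and 0.8, 10/(0.65 × 0.8) rounds up to 20 per aged group. Inject 25 for about 90% assurance, and recalculate after the pilot.

5. Record head and body luminescence independently at every session. Require a rising signal above that of a tumor-free control.

6. Verify the sites at the end. Count parenchymal lesions blind in spaced brain sections, and examine organs ex vivo, since total body signal cannot identify them.

7. Score the knockdown in both regions in each type of host, because its effect may extend beyond the brain in old mice. Check drug tolerability in aged animals before committing a full cohort.

If tumors grow after ovariectomy, describe this as growth without ovarian or supplemental estrogen. Other estrogen sources remain, and why aging permits extracranial growth is unresolved.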